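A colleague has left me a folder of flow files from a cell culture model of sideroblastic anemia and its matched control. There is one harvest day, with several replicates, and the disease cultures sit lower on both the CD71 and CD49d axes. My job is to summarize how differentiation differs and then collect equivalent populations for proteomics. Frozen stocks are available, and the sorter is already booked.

Both tasks assume that these markers still measure stage. With heme scarce and iron accumulating, they can decline together in cells that are actually behind. I cannot count them as two witnesses, and extra replicates would only repeat any bias. For now, I can write that both are lower but may not track maturation here.

What I need most is morphology. I will regrow the cultures, stain cytospins with May-Grünwald-Giemsa, and count the four erythroblast stages with the labels hidden, trusting nuclei and cell size over color. Reversed rankings are not widely documented, so I should accept whichever direction I find and mention any disagreement.

Prussian blue and a labile iron probe will assess loading. I also want a rescue. If the lesion is in ALAS2, I will add 1 mM 5-aminolevulinic acid during differentiation and look for more heme, more late forms and fewer rings.

I will cancel the sort. If the disease cells lag, my proteomics control will be an earlier harvest that is morphologically no further along. Any follow-up assay will need that comparison too.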